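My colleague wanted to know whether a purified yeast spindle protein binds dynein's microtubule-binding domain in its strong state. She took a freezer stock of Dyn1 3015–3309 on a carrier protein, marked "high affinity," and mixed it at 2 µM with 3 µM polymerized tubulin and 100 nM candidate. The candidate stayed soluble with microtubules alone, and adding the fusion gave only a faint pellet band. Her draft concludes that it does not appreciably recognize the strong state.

The conclusion does not follow, because this construct models weak binding. Its four extra residues, relative to 3019–3309, make the stalk behave as the 89:82 register instead of 85:82. Expect only around a quarter of it to bind under her conditions. Adding more may not rescue the experiment, since the weak conformation can recruit less partner even at equal occupancy.

She should repeat it with Dyn1 3097–3220 joined, without linkers, to seryl-tRNA synthetase's own helices, using 23 outgoing and 29 return residues. Should the candidate contact the stalk, she needs the 3019–3309 fusion with K3077C and A3250C, disulfide cross-linked and kept free of reductant.

Before adding candidate, she should vary excess polymerized tubulin T and fit fraction bound = Bmax × T/(Kd + T), looking for a graft Kd around 1 µM. She can then titrate old and new fusions and compare recruitment per microtubule-bound fusion, including kinesin on the same scaffold. That readout comes from microscopy and needs validating for pellets. Any preference should also hold for whole motor domain without nucleotide versus with ATP plus vanadate.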